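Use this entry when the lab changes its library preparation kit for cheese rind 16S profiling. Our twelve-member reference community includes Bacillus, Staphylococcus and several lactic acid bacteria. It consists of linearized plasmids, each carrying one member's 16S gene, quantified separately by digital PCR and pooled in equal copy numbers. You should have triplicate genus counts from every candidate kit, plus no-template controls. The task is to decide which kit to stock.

1. Confirm that the run used the plasmid pool, because the material determines how far to trust the target. Mocks made of intact cells can depart sharply from their labels for product-specific reasons, which is why extraction kits are tested on two. Our pool is measured DNA that undergoes no extraction, so it suffices alone.

2. Assign each member an expected share of one twelfth, adding together members of the same genus. No genomic copy number correction applies, since each plasmid carries one gene.

3. Inspect the no-template controls, because reagent contamination can disqualify an otherwise accurate kit.

4. Divide each observed genus share by its expected share to locate errors. Agreement within about 1.5-fold is a rough guide for DNA. Check primers and taxonomic assignments for absent genera, since either can hide a member.

5. Calculate Bray-Curtis dissimilarity from the expected profile and average it across replicates. This gives one comparable score per kit.

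6. Stock the kit with the lowest score and clean controls. Let cost settle close results, because differences smaller than replicate variation are unreliable.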